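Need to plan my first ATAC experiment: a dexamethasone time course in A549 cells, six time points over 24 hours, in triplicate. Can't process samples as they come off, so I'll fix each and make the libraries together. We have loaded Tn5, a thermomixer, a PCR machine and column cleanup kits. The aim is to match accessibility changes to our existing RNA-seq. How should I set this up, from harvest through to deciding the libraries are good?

Your plan works if you fix lightly and reverse the crosslinks before cleanup. First pilot fixed against fresh cells at 0 and 1 hour. If fixation hurts, slow freeze live cells in 10% DMSO instead. You could also stagger dosing and harvest everything fresh together.

Match the RNA-seq dose, serum and times. Otherwise, I'd use 100 nM dexamethasone at 0, 0.5, 1, 4, 8 and 24 hours, with a 24 hour vehicle control and replicates from separate passages. Harvest at over 90% viability, fix in 0.1% formaldehyde for five minutes at room temperature, quench with 125 mM glycine and wash. Slow freeze spare aliquots too, storing everything identically at minus 80°C.

Process one complete replicate per batch. Lyse 50,000 cells for three minutes on ice in Omni-ATAC buffer containing 0.1% NP-40, 0.1% Tween-20 and 0.01% digitonin, then wash. The pellet is nearly invisible, so mark its position. Tagment in 50 µL with about 100 nM Tn5 for 30 minutes at 37°C and 1,000 rpm, titrating the enzyme in your pilot. That temperature suits your experiment, since dexamethasone acts mostly at enhancers. If only the fixed samples have poor TSS enrichment, also try them at 55°C in the PCR machine. This can strengthen promoter signal after 1% formaldehyde, though the benefit with lighter fixation is uncertain, and it costs more mitochondrial reads and a little enhancer coverage. Keep one temperature for the whole time course, since it shifts motif scores.

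Reverse overnight at 65°C in Tris and EDTA with 1% SDS, 200 mM NaCl and 0.2 mg/mL proteinase K, then column purify. Begin the indexing PCR with five minutes at 72°C to fill the gaps. Run five cycles and use qPCR on an aliquot to choose the remainder, or use about 10 total. Get some SPRI beads to remove primer dimers.

Look for a nucleosomal pattern on a fragment analyser, then sequence shallowly. Aim for TSS enrichment above 7 with ENCODE's GRCh38 annotation, over 20% of reads in peaks and ideally under 20% mitochondrial reads, although fixed libraries can run higher and need extra depth to compensate. Enhancers near FKBP5 and TSC22D3 should open with treatment. If so, sequence to about 50 million pairs each, test consensus peak counts in DESeq2 with replicate and time in the model, and compare changing peaks with nearby responsive genes, allowing for RNA to lag.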